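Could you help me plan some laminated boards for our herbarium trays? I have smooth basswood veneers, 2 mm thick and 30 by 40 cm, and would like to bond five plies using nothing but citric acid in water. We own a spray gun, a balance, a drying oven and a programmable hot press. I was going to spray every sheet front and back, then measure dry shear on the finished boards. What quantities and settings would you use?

The strength you will measure arises when hot citric acid forms esters with hydroxyl groups in lignin and carbohydrates. The wood itself becomes the adhesive, so the plies must meet closely.

The most important change is to give each joint one sprayed face and one bare face. Spraying front and back brings two coatings together, which in poplar can make the plies separate badly. The settings below are unoptimised ones for poplar, so treat your first basswood boards as trials.

1. Prepare 50% aqueous citric acid and number the sheets from the bottom.
2. Multiply the face area, 0.12 m², by 134 g/m². Each treated face needs 16.1 g of solution, containing about 8 g of acid.
3. Spray that amount onto the tops of sheets one to four, checking by weight. Shield their undersides and keep sheet five clean.
4. Mark the sprayed sides, then dry the veneers for six hours at 60 °C.
5. Stack with marks upward and grain parallel, finishing with sheet five.
6. Press at 180 °C, using 1.5 MPa for 5 minutes, 3.0 MPa for 10 minutes, 1.5 MPa for 2.5 minutes and 0.5 MPa for 2.5 minutes.
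7. Inspect sawn edges and compare dry shear with the 1 N/mm² minimum. Dark brown joints are normal. If any open, look for an inverted sheet or stray spray before raising the dose.

The case against double coating is only qualitative, and either placement or the doubled quantity could be at fault. To find out, make replicate boards with 16.1 g on one face per joint, half that on each face, and 16.1 g on each, all dried and pressed alike.

Expect the boards to come out thinner and denser than the loose stack. If the trays may get damp, test wet bond strength separately.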